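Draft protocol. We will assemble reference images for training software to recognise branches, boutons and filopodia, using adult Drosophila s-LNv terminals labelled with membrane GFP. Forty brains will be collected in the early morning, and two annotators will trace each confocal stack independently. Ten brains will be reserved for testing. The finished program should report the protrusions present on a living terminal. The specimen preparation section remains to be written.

Comments. These images will define what counts as true, so anything removed before imaging is removed from the standard itself. Preparation can selectively eliminate very thin structures while leaving a plausible whole. Checks made within the same material cannot expose the omission, because they all share it.

If the empty section is filled with ordinary fixation and staining, both annotators could agree and the program could score well on the reserved brains, although it had met few examples of a class it was built to find. It would probably undercount in living tissue.

Living s-LNv boutons bear many thin filopodia that do not survive fixation, even when the arbor keeps its shape. The probable explanation is poor stabilisation of their membrane. Both training and test images should come from unfixed brains, as follows.

1. Use one reporter, copy number and rearing temperature, and record them, since membrane reporters and temperature may affect remodelling.
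2. Dissect brains singly in physiological saline, without fixative or detergent, spreading the forty over several mornings.
3. Immobilise each on poly-lysine-coated glass, posterior surface towards the objective, with spacers supporting the coverslip.
4. Take fast, low-power stacks of native GFP, initially allowing about 15 minutes from dissection. Shorten this if repeated pilot stacks show earlier beading, swelling or drifting counts.
5. Trace filopodia in these stacks as a separate class from boutons and branches.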